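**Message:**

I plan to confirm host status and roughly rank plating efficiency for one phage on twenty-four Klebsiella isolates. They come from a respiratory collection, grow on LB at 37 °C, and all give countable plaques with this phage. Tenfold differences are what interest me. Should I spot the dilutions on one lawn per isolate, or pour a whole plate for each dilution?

**Reply:**

Both methods see replication only when it also spreads visibly through agar, and an added condition like that can conceal positives. It matters when an isolate shows an opaque zone without plaques, since some such isolates do produce phage and get wrongly listed as non-hosts.

For that error to occur, plaques must be missing. Every one of your isolates forms them, which already demonstrates replication, so no liquid follow-up is needed.

Use spots, which resolve tenfold differences with far fewer plates. Apply 10 µL of each dilution, count where plaques are separate, and divide each titre by that on the propagation strain.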